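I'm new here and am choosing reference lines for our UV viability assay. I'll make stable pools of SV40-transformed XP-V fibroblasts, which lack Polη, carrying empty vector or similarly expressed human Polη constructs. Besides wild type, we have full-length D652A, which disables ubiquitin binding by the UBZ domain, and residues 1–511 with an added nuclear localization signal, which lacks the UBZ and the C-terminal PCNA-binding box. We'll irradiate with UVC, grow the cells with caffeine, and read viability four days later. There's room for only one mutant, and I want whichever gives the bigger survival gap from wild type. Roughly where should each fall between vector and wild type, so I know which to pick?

My first instinct is to count lost functions. D652A loses ubiquitin binding, whereas the truncation loses that plus a PCNA-binding box, so the truncation ought to be worse. But that assumes removing a region is at least as harmful as leaving it present and broken, and I need to see whether that holds.

Residues 1–511 retain the whole catalytic domain, which bypasses thymine dimers. They also retain internal PCNA-binding sequence just beyond it, including the motif near residue 440. The added localization signal repairs the most obvious consequence of losing the tail, which is poor nuclear entry. So this is an active nuclear polymerase that can still engage PCNA. It may form foci poorly, but visible accumulation is not the same as sufficient bypass, especially with expression from a transgene.

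D652A keeps those internal contacts too, so why might it do worse? It also keeps the regulatory tail, with its modification sites and partner interactions. In the full-length protein, ubiquitin binding helps turn recruitment through that tail into productive access to a stalled primer. With the UBZ disabled, the tail could restrain the enzyme or hold it in unproductive contacts. Deleting the tail could remove both the restraint and the need to overcome it. That mechanism is an inference, but it makes me distrust simply adding up the defects.

Similar expression removes abundance as an explanation, and pools average out integration effects. Caffeine sensitizes cells with inadequate Polη bypass, so it should expose a partial defect, and four days allows that difference to develop. Neither mutant is catalytically dead, so I expect both above vector.

I would pick D652A. Taking vector as 0% rescue and wild type as 100%, my rough forecast is 30–60% for D652A and 70–100% for the nuclear 1–511 construct. I am moderately confident of that order, and less sure of the numbers.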